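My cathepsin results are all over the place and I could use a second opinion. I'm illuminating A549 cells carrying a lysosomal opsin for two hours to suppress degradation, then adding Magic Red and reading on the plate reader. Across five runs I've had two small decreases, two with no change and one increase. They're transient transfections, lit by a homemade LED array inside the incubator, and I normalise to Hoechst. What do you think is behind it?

My best bet is that any real effect has largely gone by the time you measure it, leaving you with noise. Lysosomes can reacidify within minutes of the light going off, and cathepsin activity returns with the pH, so Magic Red added afterwards mostly reports recovered lysosomes. Add it for the last 20 to 30 minutes of illumination and read immediately, checking in untransfected wells that the LEDs don't bleach it. DQ-BSA, loaded shortly before illumination, is a good alternative because it accumulates signal over the whole period. It also avoids relying on one cathepsin, since B and L can respond in opposite directions.

Close behind is dilution by untransfected cells. If 30% express the opsin and each loses 30% of its activity, the well drops by only 9%, and that shifts with every transfection. Image the cells and compare tag-positive cells with their negative neighbours, making sure the tag doesn't bleed into the Magic Red channel. For plate reading, you really want a sorted stable line.

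The array is my third suspect, since uneven light and heating could push results either way. Measure power across the plate and medium temperature after two hours. If it warms by more than about 1 °C, pulse the LEDs or add a heat sink and fan. Use phenol red-free medium, and add 1 to 5 µM all-trans retinal beforehand if you don't already. Also look at your five runs without Hoechst normalisation, because cell loss or altered dye uptake could have created that one increase.

Check which opsin you have, too. ArchT, and even ChR2 while the V-ATPase is active, can acidify lysosomes and increase degradation. To suppress it, try the lysosome-targeted chloride pump NpHR3.0 with light near 594 nm. These directions apply to HEK293T cells and need confirming in A549.

To sort these out, run one plate with opsin and tag-only cells, lit and foil-masked, adding Magic Red either during or after the light. Include 100 nM bafilomycin for the two hours, and both image and plate-read it. Suppression only with substrate present during illumination means recovery, suppression only by imaging means dilution, and changes in lit tag-only wells implicate the array. If bafilomycin barely lowers the signal, fix the assay background first. If only bafilomycin works, check with a ratiometric dextran that the opsin actually raises pH under this array.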